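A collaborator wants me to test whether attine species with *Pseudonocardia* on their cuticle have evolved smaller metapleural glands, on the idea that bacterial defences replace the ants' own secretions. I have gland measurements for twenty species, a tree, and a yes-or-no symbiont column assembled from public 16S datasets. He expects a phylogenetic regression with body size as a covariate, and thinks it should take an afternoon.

The regression is easy, but I doubt the predictor. A "yes" might reflect bacteria gained in captivity, or nearly identical gut bacteria in a whole-ant extract. Such errors could cluster by lineage and either create or hide his relationship. That *Acromyrmex* holds its strains indoors does not vouch for the other genera.

First I'll look up each dataset's captivity time, tissue, method and colony count, and separate cuticular *Pseudonocardia* from gut records and unspecified Actinobacteria. "Yes" will require consistently positive field cuticles, judged against blanks and known carriers. Well-sampled negative field cuticles mean "no" for that population, whatever captive workers show. Anything resting solely on captive or whole ants becomes unknown. With n independent negative colonies and reliable detection, prevalence could still reach 1 − 0.05^(1/n) at 95% confidence.

Then I'll fit the model under loose and strict coding, with and without rarefaction, switching sporadic carriers between states. If too few species survive, I'll ask for young workers and foragers preserved at several nests, and sequence their plates and guts separately before claiming any trade-off.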